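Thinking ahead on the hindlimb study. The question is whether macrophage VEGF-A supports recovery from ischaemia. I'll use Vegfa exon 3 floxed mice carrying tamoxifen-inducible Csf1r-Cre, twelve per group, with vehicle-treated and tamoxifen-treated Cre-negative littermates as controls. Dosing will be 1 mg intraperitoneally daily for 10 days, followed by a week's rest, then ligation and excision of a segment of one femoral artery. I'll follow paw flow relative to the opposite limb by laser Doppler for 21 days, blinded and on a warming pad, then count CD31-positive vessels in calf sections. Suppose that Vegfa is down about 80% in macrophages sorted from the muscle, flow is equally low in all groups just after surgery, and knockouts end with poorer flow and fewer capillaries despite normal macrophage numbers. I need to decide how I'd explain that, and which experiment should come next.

I'll follow a monocyte through this schedule. Tamoxifen activates its Cre and exon 3 is permanently removed, but the cell circulates for only days. During the week's rest, its replacements could emerge with Vegfa intact unless their progenitors recombined or residual drug reached them. They would then enter hypoxic muscle and make VEGF-A normally. That could erase the knockout, but an 80% reduction in muscle macrophages argues against it, provided I sort them after ischaemia. Escape would also weaken the phenotype, so it cannot explain the defect.

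Could other Csf1r-expressing cells be responsible? A neutrophil arriving after surgery is short-lived and produced largely after dosing ended, so its deletion depends on lingering drug or recombined precursors. Some deletion is plausible, but neutrophils peak early, whereas macrophages remain abundant throughout vessel growth. Natural killer and T cells express little Csf1r and are probably minor VEGF-A sources. To overturn my reading, these cells would need both substantial deletion and a dominant contribution, which seems unlikely. I can check them in the same sort.

Equal initial flow indicates comparable injury, and normal macrophage numbers suggest that the cells arrive but provide less support. I would therefore conclude that macrophage VEGF-A promotes capillary growth and perfusion recovery. Next, I would transfer VEGF-A-intact or deleted macrophages into knockout thigh and calf muscle shortly after surgery, expecting only intact cells to improve recovery. I would measure thigh collateral diameter alongside calf capillaries, since paw flow depends heavily on collateral enlargement, which capillary counts cannot show.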